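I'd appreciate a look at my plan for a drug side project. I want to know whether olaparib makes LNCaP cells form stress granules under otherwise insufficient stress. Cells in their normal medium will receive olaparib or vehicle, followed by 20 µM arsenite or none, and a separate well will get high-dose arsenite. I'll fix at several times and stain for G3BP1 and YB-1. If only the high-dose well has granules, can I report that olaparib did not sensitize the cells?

Yes, you can report that as a negative result under your conditions.

An empty combination well calls for more work when the pretreatment is an androgen receptor (AR) antagonist such as enzalutamide. Those drugs lower the assembly threshold in LNCaP cells, so you would titrate arsenite with and without the antagonist before accepting a negative. Similar care applies to AR knockdown comparisons, where strong arsenite or late fixation hides a delay.

Your drug is olaparib, and you are not comparing knockdown groups. Sensitization comes from inhibiting the AR pathway rather than from general drug toxicity, and it is absent when olaparib or docetaxel replaces the antagonist. A lack of granules is therefore the expected outcome.

Run the plate as designed. Score cells with foci positive for both markers, and compare the combination with vehicle and each single treatment. The high-dose well shows that your cells can form granules and that your staining detects them. If that well is positive and the others are not, state that olaparib did not sensitize the cells to 20 µM arsenite, and move on.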